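Anyone testing an antiviral against a fluorescent reporter virus would expect less glow to mean less infection. However, cells that the virus has fused and killed stop glowing, even while attached, so badly infected cultures can look mildly affected. In general, when damage erases its own indicator, measuring only what shines leaves out the worst of it.

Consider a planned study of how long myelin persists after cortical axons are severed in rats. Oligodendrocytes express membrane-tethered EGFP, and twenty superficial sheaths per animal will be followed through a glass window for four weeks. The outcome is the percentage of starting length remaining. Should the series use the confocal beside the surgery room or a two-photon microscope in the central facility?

Here again the measurement relies on fluorescence from something that is breaking down, and parts that fade will be left out. Thin stretches of sheath correspond to the dark, attached cells. The error runs the other way, however: dark cells pass as unharmed, whereas dark membrane passes as destroyed, making myelin seem shorter-lived.

In mice, a sheath that has lost its axon can become bright pieces linked by membrane that still fluoresces weakly. Two-photon imaging detects these links, while confocal can miss them and probably overstates loss. Rats may well be similar, so choose two-photon throughout, at 920 nm with 1.5 µm z-steps, and include the links in each length. Check the suspicion by imaging some sheaths both ways in one session, looking for extra two-photon length in degenerating sheaths and agreement in healthy ones.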